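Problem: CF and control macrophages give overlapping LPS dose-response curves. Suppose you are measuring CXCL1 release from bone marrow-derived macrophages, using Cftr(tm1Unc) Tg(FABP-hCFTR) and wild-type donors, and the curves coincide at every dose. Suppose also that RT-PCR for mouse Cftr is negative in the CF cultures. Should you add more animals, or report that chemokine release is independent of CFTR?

The telling detail is Tg(FABP-hCFTR). This nominally intestinal transgene is expressed in the strain's marrow-derived macrophages, where mouse-specific primers miss it. Overlapping curves cannot establish CFTR independence with any number of animals.

Amplify DNase-treated RNA from both macrophage groups by RT-PCR, using primers that detect either species' CFTR. Sequence the bands. A human product from knockout cells demonstrates expression if the reaction without reverse transcriptase stays empty.

Transgene-free donors, such as uncorrected F508del mice, eliminate this confound without guaranteeing that the curves will separate. Try a small batch of those next.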